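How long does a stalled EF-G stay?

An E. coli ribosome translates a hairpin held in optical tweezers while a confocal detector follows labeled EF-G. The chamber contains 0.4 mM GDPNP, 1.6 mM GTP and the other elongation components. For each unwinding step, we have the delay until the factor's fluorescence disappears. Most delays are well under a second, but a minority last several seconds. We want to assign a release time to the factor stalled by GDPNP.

Measure the slow lifetime at several GDPNP:GTP ratios before assigning it a value. The reason follows from two ways a stall could end.

If EF-G departs with analog still bound, the mixture determines how many stalls begin but has no influence on their duration.

Suppose instead that release requires hydrolysis, and that analog dissociates after a mean time τ0 while EF-G stays. Let R be the analog:GTP ratio and a the analog's relative capture efficiency. The empty pocket captures GTP with probability q = 1/(1 + aR). Otherwise it captures analog and waits again. The mean number of waits is 1/q, so rapid refilling and hydrolysis give

τslow ≈ τ0/q = τ0(1 + aR).

A geometrically distributed number of identical exponential waits is itself exponential. One mixture therefore cannot distinguish the mechanisms, however many events you collect. Proceed as follows.

1. Use R = 0.25, 1 and 3 at 2 mM total nucleotide, plus a GTP-only control. With a = 1, the formula predicts about a threefold span of lifetimes. It is an unvalidated guide, so allow a twofold margin.

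2. Aim for a bleaching lifetime ten times the longest expected dwell, or correct using 1/τobserved = 1/τ + 1/τbleach. Record for several minutes and censor truncated events.

3. Keep only visits that produce unwinding, since unproductive visits dilute the slow fraction.

4. Fit each condition by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1 − f)/τfast)exp(−t/τfast). Never share τslow across ratios or fix f to the analog fraction.

5. Confirm that long events stay continuously fluorescent, because gaps could mean that another protein arrived.

6. Compare the trends. Growth in f alone fits an intrinsic lifetime. Growth in both f and τslow supports exchange, although it does not observe exchange directly. In that case, quote every release time with its ratio.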